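Dear student,

A hasty reader of a four-plasmid transfection would take every cell showing one marker to express all four. Many don't, for reasons nobody knows, and counting them makes output per cell look low. Whenever untouched members are averaged in with affected ones, a real effect shrinks.

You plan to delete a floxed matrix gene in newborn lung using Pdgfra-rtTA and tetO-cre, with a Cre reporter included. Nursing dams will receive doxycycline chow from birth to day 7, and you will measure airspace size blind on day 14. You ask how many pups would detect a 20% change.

Your calculation, too, would count everything offered the treatment as treated. Cells that keep the gene correspond to the incompletely transfected ones, and may even supply matrix for their neighbours. You could run a well-sized experiment and wrongly declare the gene dispensable.

The resemblance is one of pattern only. Extra DNA doesn't rescue lipid transfection, whereas your delivery can be improved. Maternal chow alone reportedly gives weak reporter labelling in newborns, probably because too little doxycycline passes into milk, and I suspect that deletion would suffer likewise.

Weigh every pup on the day of birth, controls included, and inject 100 mg/kg intraperitoneally. Then keep the dam on 625 mg/kg chow through day 7. Since floxed alleles differ, confirm loss of your gene's expression in individual PDGFRα-positive cells as well as scoring the reporter. Use that pilot to choose your group size.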